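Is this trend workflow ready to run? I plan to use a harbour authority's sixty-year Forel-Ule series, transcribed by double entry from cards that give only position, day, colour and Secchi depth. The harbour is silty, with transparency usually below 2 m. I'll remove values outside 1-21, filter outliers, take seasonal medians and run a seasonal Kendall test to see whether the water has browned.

Copying errors are the first thing people raise about old cards, and double entry deals reasonably with those. The gap is that your checks look for values that shouldn't be there, and never for values that should be there but aren't. Equipment covering only part of a scale produces perfectly legal numbers. Replace it with something covering the whole, and the series steps upwards, which a rank test readily reports as a trend.

Your cards don't identify the comparator, and silty water is likely to need its upper end. If that end was lacking at first, the early medians will be too low and you could announce browning that never happened. Your filter could make matters worse by rejecting occasional correct high readings.

So add a stage before filtering. The scale has two component sets, Forel (1-11) and Ule (12-21), and older crews may have taken out only Forel without recording the fact. Make sure that Ule readings weren't numbered separately, then list each year's maximum and its shares of blanks, elevens and classes from 12 up. Repeat for turbid samples, using a Secchi depth of 2 m or less as a first cutoff. If a year has almost no Ule classes where comparable samples from full-scale years have many, treat it as probably capped.

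Run the Kendall test only from when those classes appear consistently. Discard capped periods whole, since deleting only their turbid rows biases them towards clear water. If too few years remain, drop the colour trend and analyse Secchi depth.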